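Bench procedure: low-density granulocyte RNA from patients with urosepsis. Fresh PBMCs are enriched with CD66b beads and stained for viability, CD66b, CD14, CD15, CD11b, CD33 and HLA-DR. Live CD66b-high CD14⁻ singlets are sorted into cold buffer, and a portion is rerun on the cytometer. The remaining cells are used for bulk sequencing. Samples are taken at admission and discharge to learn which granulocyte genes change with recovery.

A bulk expression profile reflects every cell in the tube, weighted by how much RNA each supplies. That causes trouble when a CD66b bead product from septic PBMCs is lysed directly, because it can include RNA-rich, CD66b-low CD14⁺ monocytic cells that count as CD66b-positive. Here the sequenced cells have been sorted as CD66b-high CD14⁻ singlets, which excludes that population. Treat them as low-density granulocytes and follow the ordinary workflow.

1. Compare the rerun aliquot with the lab's usual purity and viability limits. This confirms that the sorter delivered the requested cells. Save the plots with the sample record.
2. Count and lyse the cells promptly, keeping the time from blood draw similar at both visits. Granulocytes respond to handling, and uneven delays can resemble an effect of recovery.
3. Extract RNA with a low-input kit and a DNase treatment. These cells often yield little RNA, so residual genomic DNA can be a substantial contaminant.
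4. Measure RNA amount and integrity against criteria fixed beforehand. This keeps exclusions independent of the expression results.
5. Prepare each patient's two libraries in the same batch and sequence them together. Batch differences then cannot stand in for differences between visits.
6. Filter weakly expressed genes, normalize the counts, and fit a model with patient and visit terms. Pairing removes stable differences between people. Report fold changes with false discovery rate control, since thousands of genes are tested.
7. Present the findings as changes in the low-density granulocyte population, and state the sorting gate so that others can collect the same cells. Make no claim of suppressor activity, which this procedure does not test.

No additional depletion or adjustment for monocyte content is needed. Another separation would only cost cells and time.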